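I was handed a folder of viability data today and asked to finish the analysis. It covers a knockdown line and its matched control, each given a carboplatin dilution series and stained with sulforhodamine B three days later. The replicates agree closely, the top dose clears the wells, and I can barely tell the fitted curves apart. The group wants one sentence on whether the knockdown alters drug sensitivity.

A quick "sensitivity is unchanged" would turn one early observation into a general claim, and it could bury severalfold resistance or more. Platinum damage can take days to kill, so my protein signal may include cells that will never recover. Close replicates would simply reproduce that bias. The empty top-dose wells tell me little about delayed death near the IC50.

What I need most is a 120-hour exposure alongside a fresh 72-hour one. Masking has little evidence behind it, and five days is only a starting point, so I have to look directly. I'll do three independent runs with extra low doses, try 2,500 cells per well to avoid confluence, and fix a plate at dosing.

For each time, I'll normalize each line to its untreated wells and take the knockdown-to-control IC50 ratio. If that ratio grows, I'll check for unequal growth and examine PARP and caspase-3 cleavage on day five.

Today's sentence will be: "Carboplatin responses were indistinguishable at 72 hours, the only exposure tested so far."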